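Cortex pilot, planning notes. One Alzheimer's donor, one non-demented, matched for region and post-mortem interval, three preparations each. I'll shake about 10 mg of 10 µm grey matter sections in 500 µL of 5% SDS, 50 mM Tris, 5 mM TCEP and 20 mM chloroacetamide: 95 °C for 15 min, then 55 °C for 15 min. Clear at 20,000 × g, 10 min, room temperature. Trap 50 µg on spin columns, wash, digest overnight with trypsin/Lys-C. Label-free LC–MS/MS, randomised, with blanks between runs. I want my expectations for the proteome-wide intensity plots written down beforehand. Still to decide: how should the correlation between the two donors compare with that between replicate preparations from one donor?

If these plots misled me despite clean blanks and tight replicates, I'd look first at the clearing spin, because anything lost reproducibly there is invisible to both checks. Plaque cores, some tangle material and cross-linked matrix can resist SDS and pellet, with greater losses from the Alzheimer's tissue. However, thin sections in a roughly fiftyfold excess of hot, reducing 5% SDS should release the great majority of proteins, and spinning at room temperature keeps the SDS dissolved. To shift a correlation across thousands of proteins, the spin would have to remove a substantial share of them differently between donors. I expect it to affect a small set. That matters for amyloid beta or aggregated tau, for which I'd keep the pellet for formic acid extraction, but hardly at all for the overall plot.

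I also wonder whether neuronal loss, gliosis or unequal white matter contamination could pull the donors far apart. These can shift groups of synaptic, glial and myelin proteins, sometimes severalfold. Yet protein intensities span several orders of magnitude, and that shared range dominates the correlation. As a rough illustration, with a standard deviation of 2.5 log2 units across proteins and preparation noise of 0.3, replicates correlate at about 0.99. Adding donor differences with a standard deviation of 0.6 only lowers that to about 0.96.

I'd write down that both correlations will be high, with the between-donor value slightly lower. My rough expectations for Pearson correlations of log intensities, using proteins quantified in both samples, are 0.97–0.99 within a donor and 0.90–0.97 between donors. The between-donor plot should be a somewhat wider diagonal cloud with some clear outliers. That similarity won't mean the disease has little effect, and with one donor per group, I couldn't attribute the extra scatter specifically to Alzheimer's disease.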